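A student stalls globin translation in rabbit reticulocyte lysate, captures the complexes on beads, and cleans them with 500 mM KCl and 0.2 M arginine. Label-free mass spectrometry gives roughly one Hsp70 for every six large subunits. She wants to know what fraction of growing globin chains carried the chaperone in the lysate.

**What would answering "at least one in six" get wrong?** It assumes washing only removes Hsp70. Salt can also strip the 40S, uncovering ribosomal proteins that Hsp70 may bind.

**What should she check?** She should compare small-subunit with large-subunit abundance, purify several chain lengths identically, and locate Hsp70 by crosslinking mass spectrometry.

**Which outcome indicates background?** Depleted 40S, constant occupancy and exclusively ribosomal contacts make background probable, provided globin crosslinks to something else. Engagement in the lysate would remain unknown. The mechanism is inferred from limited human evidence, so rabbit complexes need testing.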